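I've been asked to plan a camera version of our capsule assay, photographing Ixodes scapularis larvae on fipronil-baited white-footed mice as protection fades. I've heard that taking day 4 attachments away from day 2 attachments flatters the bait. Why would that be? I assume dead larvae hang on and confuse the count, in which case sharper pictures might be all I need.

What I can rely on is that subtraction misses proportionally more completed feeding on treated mice, adding roughly 10 to 15 points to efficacy under partial protection. My explanation is only a likely one: dead larvae stay put while late or hidden ones enter the count and mask departures. Photographs would still leave me subtracting attachments. So I'll put each mouse over a separate water moat and gather replete larvae twice daily through day 4, longer if any are still feeding. I'll calculate 100 × (C − T) / C from the control (C) and treated (T) mean catches.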